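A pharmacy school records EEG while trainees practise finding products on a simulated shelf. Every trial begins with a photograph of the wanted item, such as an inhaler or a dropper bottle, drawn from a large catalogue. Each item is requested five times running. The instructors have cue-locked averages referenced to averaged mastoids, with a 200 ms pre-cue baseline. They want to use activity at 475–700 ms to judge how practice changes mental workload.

**1. What must be established first?**

Establish the wave's polarity and scalp distribution. Average over all presentations, plot Fz, Cz and Pz separately, and map 475–700 ms. Centroparietal positivity suggests the late positive component (LPC). Sustained frontocentral negativity, which photographs tend to evoke, suggests a negative slow wave. The map matters because polarity depends on the reference.

**2. Suppose the wave is negative and frontocentral, and voltage climbs with practice. Are trainees working harder?**

That does not follow, although an LPC label would imply it. Calculate each trainee's signed Cz mean in that window, avoiding peaks and rectified area. Then average presentations two to five and subtract presentation one. A positive answer means the negativity has diminished.

**3. Does this prove that workload fell?**

No, because evidence for that interpretation is thin. Measure the N2 (200–250 ms, Cz) and N400 (350–450 ms) on their own. If the late effect shares the N400's map and repetition pattern, it may be lingering familiarity. Look for support in search performance and contralateral delay activity.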